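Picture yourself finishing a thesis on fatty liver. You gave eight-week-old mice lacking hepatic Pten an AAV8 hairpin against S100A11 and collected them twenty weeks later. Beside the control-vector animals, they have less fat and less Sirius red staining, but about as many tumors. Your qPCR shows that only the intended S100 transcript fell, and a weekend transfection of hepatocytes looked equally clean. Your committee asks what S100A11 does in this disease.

You will be tempted to answer that it drives fat and scarring but has nothing to do with tumor formation. Go to the freezer first. Sustained S100A11 knockdown can remove part of the liver's S100A10 protein as well. Your qPCR would miss that because the message can stay level, and a few days in a dish need not reproduce it.

So take treated and control livers, seven or eight of each, and run western blots and RT-qPCR for both family members on the same samples. Use antibodies that tell the two apart. Normalize, then divide by the control mean. Low S100A10 protein with normal message points to a post-transcriptional loss. If both are low, suspect hairpin cross-targeting or altered transcription.

Do this at about a month and again at the end, because a nearly complete knockdown can fade to about half. And don't abandon a one-month pilot because the fat hasn't moved. That can take several months.

Why should your committee care? Losing S100A10 reduces fibrosis, so some of your Sirius red result may belong to it. Losing it also promotes tumors in fatty liver, which could cancel a real protection. Score tumor number and volume separately, since one can change without the other.

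What about fat? Here laboratories disagree on whether S100A10 loss helps or harms, and nobody has established why. If the protein falls, add a group with only S100A10 knocked down, ideally to the same degree, and see which way steatosis goes in your model. Please don't subtract that group's effect, because the contributions need not add. To test attribution, restore S100A10 to control levels during S100A11 knockdown, and try a second hairpin.

The evidence for this coupling is narrow, and masking is still a hypothesis, so let your own livers decide. Until S100A10 is shown to be preserved or restored, tell the committee what the treatment did and spell out these possible biases.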